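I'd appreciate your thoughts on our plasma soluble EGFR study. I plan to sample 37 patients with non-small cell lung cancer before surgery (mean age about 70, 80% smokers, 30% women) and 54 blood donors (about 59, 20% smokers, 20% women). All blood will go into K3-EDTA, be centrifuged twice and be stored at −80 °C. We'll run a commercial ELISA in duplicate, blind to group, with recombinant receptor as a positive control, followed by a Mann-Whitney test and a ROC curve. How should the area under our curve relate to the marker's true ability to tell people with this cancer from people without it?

I'm starting from what the curve measures, which is how well soluble EGFR separates these particular patients from these particular donors. Identical tubes, processing and blinded assays leave little room for a technical difference, but the groups differ by about 11 years in age, by 60 percentage points in smoking, and in general health, since donors are screened to be well.

Would that move this marker enough to matter? Circulating soluble EGFR comes largely from normal tissues and tends to be lower in lung cancer, so I can't treat it as a tumour-specific signal. It also tends to fall with age and poor general health, which pushes in the same direction. I'm less sure of smoking's independent effect, but it brings chronic lung and vascular disease that donor screening tends to exclude. The small difference in sex balance worries me much less.

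For a rough sense of scale, a background shift of 0.3–0.5 standard deviations seems plausible, and that alone would give an area of about 0.58–0.64 without any cancer effect. If you observed 0.80, removing such a shift would leave about 0.69–0.74. The imbalance needn't explain the whole signal to change your judgement of the test. Indeed, smoking status alone would give an area of 0.80 in your sample, which shows how easily these groups can be separated without measuring cancer at all.

I therefore expect your area to overestimate the marker's ability to distinguish cancer among otherwise comparable people, although these figures can't establish by how much. I'd recruit controls matched for age, sex and smoking, ideally people from the same clinic whose lung findings prove benign. I'd also test whether EGFR improves a model containing age and smoking, recognizing that about 11 smoking donors give limited scope for adjustment. Until then, I'd report the result as preliminary discrimination from healthy blood donors.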